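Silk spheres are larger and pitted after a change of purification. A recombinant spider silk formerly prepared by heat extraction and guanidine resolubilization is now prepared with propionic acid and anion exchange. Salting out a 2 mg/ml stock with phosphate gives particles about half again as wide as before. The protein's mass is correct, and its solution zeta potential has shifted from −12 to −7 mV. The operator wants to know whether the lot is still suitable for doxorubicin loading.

**Likely cause:** Acid stock that has skipped guanidine may contain more beta-sheet and pack differently. Nonprotein residues could also contribute.

**Check before discarding:** The weaker solution charge does not establish poorer binding. These spheres may be roughly twice as negative as the old ones and take up well over half again as much drug. This pattern is provisional, so verify it directly.

Make both types at equal protein concentration with ten volumes of 2 M potassium phosphate, pH 8. Measure the washed spheres' zeta potential in 10 mM NaCl. Expose 1 mg overnight to 1 ml of 25 µg/ml doxorubicin, then calculate loading as (initial − supernatant concentration) × volume / sphere mass. Repeat with rhodamine B. Similar rhodamine uptake alongside greater doxorubicin uptake points toward charge.

**Remedy:** If loading is higher and matters most, leave the stock alone. If you need small, smooth particles, precipitate it with 20% ammonium sulfate, dissolve the pellet in 6 M guanidine thiocyanate, and dialyze into 10 mM Tris, pH 7.5. Retest charge and loading afterward, because restored appearance guarantees neither.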